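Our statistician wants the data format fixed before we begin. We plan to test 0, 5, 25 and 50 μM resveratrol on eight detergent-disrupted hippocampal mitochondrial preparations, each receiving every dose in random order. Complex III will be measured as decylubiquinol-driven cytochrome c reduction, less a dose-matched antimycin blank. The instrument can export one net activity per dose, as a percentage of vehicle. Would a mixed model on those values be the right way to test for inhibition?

Drift as the quinol ages is what people usually ask about, but your random order keeps it from tracking dose systematically.

My concern is that the export merges two measurements, and your treatment is chemically able to affect either. Wherever a compound can react with an enzyme's substrates, the two may compete, so the side reaction need not run equally fast in the sample and its blocked control. Their difference can then shrink without the enzyme being impaired. No model can recover the reason from that number alone.

In your assay, the upper resveratrol doses may push up the rate with antimycin while the total stays level, probably because electrons reach cytochrome c nonspecifically. How much this happens in your preparations has to be measured. If it happens consistently, eight replicates will just give you a very significant result that you misname inhibition.

Keep the mixed model, but export the initial total rate, T, and antimycin rate, B, in absolute units. Analyse each of them and S = T − B, estimating changes from the same preparation's vehicle with confidence intervals. Since ΔS = ΔT − ΔB, you can see how much of any loss the background supplies. Put all three dose curves in the main figure.

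Agree on the interpretation now. A fall in T with stable B supports inhibition, whereas a rise in B with steady T points to interference. A wide interval for ΔT leaves the matter open. Reserve material for oxygen consumption, because a rise in B could also hide true inhibition.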